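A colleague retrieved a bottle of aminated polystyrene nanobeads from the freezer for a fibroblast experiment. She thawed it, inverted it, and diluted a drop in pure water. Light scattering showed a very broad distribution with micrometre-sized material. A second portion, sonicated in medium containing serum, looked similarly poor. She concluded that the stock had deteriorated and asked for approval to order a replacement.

Her conclusion is sound. Sonication deserves suspicion when a well-dispersed aminated stock turns clumpy after being sonicated in serum-containing medium, since simple vortexing may avoid the damage. Here the clumps were already present in water, before the beads met either serum or ultrasound. Omitting sonication would not remove them. Freezing commonly aggregates polystyrene suspensions, often irreversibly, which fits the bottle's history. Approve the replacement, have her check its size in water on arrival, and store it as the supplier directs, without freezing.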